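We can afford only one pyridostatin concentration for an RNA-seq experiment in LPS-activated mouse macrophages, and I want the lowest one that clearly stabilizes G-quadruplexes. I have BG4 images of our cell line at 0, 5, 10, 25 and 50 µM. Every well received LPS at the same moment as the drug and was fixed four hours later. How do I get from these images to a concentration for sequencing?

Ordinarily you would plot nuclear BG4 against concentration and take the first clear rise, but the LPS in your wells can flatten that curve. A concentration that strongly inhibits cytokines may show no extra staining, pushing you toward a needlessly high, toxic dose.

1. Most importantly, redo the four-hour titration in the same line with LPS left out, including a vehicle well.
2. At each concentration, divide mean BG4 intensity per nucleus by that day's vehicle mean. Do this in three independent experiments and shortlist concentrations that stay above one.
3. Test viability for the shortlist with LPS present. The combination can be toxic above roughly 25 µM even when the drug alone is tolerated. That limit rests on a single cell line, so measure your own.
4. Take the lowest shortlisted concentration that spares the cells, and confirm that it reduces cytokine induction before sequencing.

Describe your choice as a concentration that stabilizes G-quadruplexes in unstimulated macrophages. The titration cannot establish that they remain elevated in the co-treated samples you sequence.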